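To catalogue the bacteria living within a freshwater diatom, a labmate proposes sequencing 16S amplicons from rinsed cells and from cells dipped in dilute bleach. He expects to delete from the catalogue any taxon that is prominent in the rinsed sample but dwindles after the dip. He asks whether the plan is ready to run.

That deletion could lose a resident. Bleach sharply depletes a chlamydial symbiont that lives both in and on Cladocopium cells. Most of those bacteria may be outside, or bleach may preferentially damage their DNA within the host.

In case the diatom behaves similarly, he should probe rinsed, unbleached cells by taxon-specific fluorescence in situ hybridization, with an antisense control, and count interior and wall signals in orthogonal confocal views of a few dozen positive cells. Distinct interior signal establishes an internal population. Until then, he should keep depleted taxa listed as closely associated, location unresolved.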